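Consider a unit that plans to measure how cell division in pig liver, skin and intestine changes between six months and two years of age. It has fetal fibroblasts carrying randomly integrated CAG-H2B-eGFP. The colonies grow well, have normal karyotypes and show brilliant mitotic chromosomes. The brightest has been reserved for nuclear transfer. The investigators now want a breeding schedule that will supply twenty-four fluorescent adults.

The critical detail is that a histone fusion, under a very strong promoter, must be tolerated for two years. Such pigs can be born normal, then develop lameness, tremor and ataxia requiring euthanasia at three to five months, before sampling would begin. Excess fusion protein is the probable, though unproven, cause.

The schedule should therefore start with new donor cells. Use Cas9 to insert promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving the coding sequence, stop codon and native polyadenylation signal. The internal ribosome entry site (IRES) lets the actin transcript supply the reporter separately. Nuclei are about half as bright, which is ample for chromosome imaging. Confirm both junctions and a remaining wild-type allele, then clone from uniformly labeled colonies without favoring the brightest.

This design can give healthy breeders, but experience is limited and no safe dose is known. Observe gait in founders and their first offspring well beyond five months before expanding. Cross to wild types, since homozygotes are unassessed. Twenty-four carriers will require about forty-eight piglets, plus an allowance for losses.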